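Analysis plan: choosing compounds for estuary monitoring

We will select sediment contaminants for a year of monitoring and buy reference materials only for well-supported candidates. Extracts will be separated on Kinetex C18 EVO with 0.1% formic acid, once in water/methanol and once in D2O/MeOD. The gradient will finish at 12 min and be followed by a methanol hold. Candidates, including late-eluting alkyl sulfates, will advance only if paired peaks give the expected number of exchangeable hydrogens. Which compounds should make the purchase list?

Pairing by normal retention time could wrongly strike surfactants from the list. In this system, deuterated eluents can bring long-tailed anionic surfactants out of the hold up to about 10 min sooner, as narrower peaks around the gradient's finish. We will therefore first locate dodecylbenzenesulfonate in both eluents by unscheduled full scan with an extended hold. If it advances, late acquisition and pairing will run from 10 min to past the normal times, a tentative span that we will tune to the standard. Before rejecting any unpaired surfactant, we will search that whole span by mass.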